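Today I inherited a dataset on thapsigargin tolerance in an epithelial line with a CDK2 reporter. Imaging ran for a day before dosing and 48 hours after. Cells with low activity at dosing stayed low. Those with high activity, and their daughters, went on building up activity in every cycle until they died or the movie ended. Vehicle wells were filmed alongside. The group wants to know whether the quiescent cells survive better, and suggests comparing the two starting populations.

Before agreeing, I ask myself whether the starting populations remain distinct. They often do not, because stress sends cycling cells into quiescence, where their improved survival narrows the apparent difference. In that case I would need a separate class for the converts.

These traces settle the matter. The active cells and their offspring kept cycling throughout, so the converting fraction is zero and nothing dilutes the contrast. I will use the two groups as suggested.

I will assign each founder by its activity at dosing, score death as nuclear condensation without division, and close a lineage when its final member dies. Lineages alive in the last frame will be censored there. Then I will draw two Kaplan–Meier curves, show the vehicle wells beside them, and give the survival difference with its uncertainty across replicates. Dividing families get more chances to leave a survivor, so I will check the result with each daughter carrying half her mother's weight.

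My report will say whether quiescence predicts two-day survival under this drug, without claiming anything about regrowth.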